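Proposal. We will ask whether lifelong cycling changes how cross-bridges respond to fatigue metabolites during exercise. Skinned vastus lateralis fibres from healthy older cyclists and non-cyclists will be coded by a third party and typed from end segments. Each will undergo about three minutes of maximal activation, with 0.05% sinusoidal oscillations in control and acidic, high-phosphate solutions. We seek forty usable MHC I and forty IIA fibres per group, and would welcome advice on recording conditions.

Review. Many reviewers would raise operator bias, but the coding answers that. My concern is that the unspecified conditions will be settled by received wisdom about what the material can bear. Such wisdom tends to outlive the techniques behind it, since people who believe in a limit seldom test it again with better ones.

You will hear that IIA fibres deteriorate above 25°C at best, and slow fibres above 30°C. You might then request several times the tissue you need, or cool the bath. Cooling is the costlier mistake, because your metabolites quicken IIA kinetics at body temperature and slow them at 25°C. You would be studying the effect of cycling on a response opposite to the one you care about.

Please specify 37°C. Both types tolerate your length of activation there, with exclusions of only 3–5% in practised hands. The reported fragility appears to be protocol-dependent, probably arising largely from how ends are held and how much length is changed.

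State that both ends will be fixed with glutaraldehyde and freshly T-clipped, and that each fibre will first be activated at 15°C. It should then be relaxed, reset to a sarcomere length of 2.65 µm, and warmed over 1–2 minutes. Retain the 0.05% amplitude, exclude poor fits and tension losses above 10%, and confirm that losses are similar across types and solutions. With a 12% margin, plan to test 46 fibres of each type per group.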